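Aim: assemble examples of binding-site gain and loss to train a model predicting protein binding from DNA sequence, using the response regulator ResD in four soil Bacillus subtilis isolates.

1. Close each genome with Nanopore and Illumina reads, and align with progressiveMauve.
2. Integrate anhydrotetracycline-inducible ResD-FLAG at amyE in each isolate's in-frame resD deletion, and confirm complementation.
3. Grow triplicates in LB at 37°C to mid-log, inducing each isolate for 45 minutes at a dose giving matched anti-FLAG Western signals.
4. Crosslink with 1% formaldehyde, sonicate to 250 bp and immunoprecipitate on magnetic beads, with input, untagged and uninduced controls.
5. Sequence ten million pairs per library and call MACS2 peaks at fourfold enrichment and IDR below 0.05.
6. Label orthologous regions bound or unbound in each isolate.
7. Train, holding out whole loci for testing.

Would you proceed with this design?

For your model to learn anything useful, a change from bound to unbound must reflect DNA sequence. Several alternative explanations are already well handled. Closed genomes separate missing regions from mapping failures, while input and untagged controls address copy number and nonspecific recovery. The in-frame deletion should preserve downstream resE, and complementation makes serious interference from FLAG unlikely.

The gap lies between making ResD and having it occupy a site. Its activity depends on phosphorylation by ResE, which responds to restricted respiration and can also remove the phosphate. An ordinary anti-FLAG Western counts both forms together. In aerated, mid-log LB, much of the induced protein may remain unphosphorylated, and the active share could vary with each isolate's oxygen consumption, clumping and ResE activity. Matched bands therefore need not mean matched binding capacity. Complementation shows that the protein can work under the conditions of that test, without establishing its state at harvest.

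Unphosphorylated ResD can bind some targets, especially when abundant, so you could still obtain convincing peaks. However, although results on this differ between labs, an isolate with less active protein would be expected to preferentially lose weaker sites, even where the sequence is identical. That loss could be reproducible and would survive IDR filtering. The fourfold cutoff then compounds it, since enrichments of 4.2 and 3.8 would become opposite labels. Holding out whole loci prevents leakage, but the test set would contain the same labelling errors.

I am fairly confident that the design risks recording physiological differences as site evolution, though I cannot predict how often. I would proceed with two changes. First, induce under a controlled activating condition, such as an anaerobic shift with nitrate, and match phosphorylated ResD across isolates on Phos-tag Westerns of unheated samples taken just before crosslinking. Second, assign gains and losses from quantitative differences between isolates, normalised to shared sites with identical sequence, leaving borderline regions unlabelled so that a narrowly missed peak never becomes a training example of loss.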